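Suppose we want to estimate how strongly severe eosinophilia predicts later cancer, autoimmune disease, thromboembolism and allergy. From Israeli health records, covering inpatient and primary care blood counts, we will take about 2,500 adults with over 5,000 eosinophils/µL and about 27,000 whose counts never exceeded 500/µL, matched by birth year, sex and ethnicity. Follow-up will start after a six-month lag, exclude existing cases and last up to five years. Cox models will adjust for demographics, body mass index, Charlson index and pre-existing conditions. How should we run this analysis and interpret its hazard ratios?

Cox regression grew up around groups defined at a clear starting point and observed in comparable ways. It relies on that baseline, on uninformative censoring and, for a single summary ratio, on roughly proportional hazards. I need to ask whether routine records provide these.

My first concern is that extreme counts may come disproportionately from inpatients, who are sicker and more closely investigated. But the six-month lag removes most acute complications and immediate diagnoses, while the adjustments absorb much of the chronic illness. Suppose, roughly, that 40% of exposed adults and 10% of controls were sampled in hospital, and that this still raised their hazard by half after adjustment. The ratio would be inflated by about 1.14. That matters for an estimate of 1.2, but hardly for one of 2 or 3, so pooling is reasonable.

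Next I wonder about "never exceeded 500". If that includes counts taken during follow-up, it removes some controls who later develop allergy or other eosinophil-raising disease. Losing, say, 25% of future cases against 10% of controls overall would inflate the ratio by about 1.2. That is again modest, and using only counts up to the index date avoids it.

I would therefore run the analysis essentially as planned. I would give controls their matched case's index date, start everyone's clock six months later, and exclude existing cases separately for each outcome. I would fit cause-specific Cox models stratified by matched set, censoring at death, departure or five years, and report early and late ratios if the association fades. Cumulative incidence with death as a competing event supplies absolute risks, and an outpatient-only fit should give broadly similar results. Each hazard ratio then estimates the relative rate of new diagnosis among six-month survivors with severe eosinophilia, compared with similar adults with normal counts. It measures prediction, without establishing that eosinophils cause the disease.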